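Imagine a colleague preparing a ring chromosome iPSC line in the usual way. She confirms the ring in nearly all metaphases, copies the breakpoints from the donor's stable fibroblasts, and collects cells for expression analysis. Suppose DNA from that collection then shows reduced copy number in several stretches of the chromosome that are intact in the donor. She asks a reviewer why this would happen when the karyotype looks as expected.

Dismissing the DNA result because the ring is visible could leave underrepresented genes labelled as having two copies. New losses and gains do occur along ring chromosomes in iPSCs, even with stable donor fibroblasts, and banding can greatly understate them.

The reason is less certain. A likely cause is sister chromatid exchange, producing rings that break. The methods may disagree because banding examines dividing cells while extracted DNA represents the whole culture. It is also possible that poorly dividing cells have lost the entire ring, which might resemble patchy deletions on a noisy array. Her observations do not choose between these explanations.

Her banding was sound evidence of a ring, but the copied breakpoints needed checking. She should run a SNP array on the harvest DNA, compare it with the donor profile and at least 25–50 metaphases, and add interphase FISH to distinguish segmental change, ring loss and replacement by a second normal homologue. If the difference holds, she should first try relabelling the line from its own array, and otherwise move to a verified clone.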